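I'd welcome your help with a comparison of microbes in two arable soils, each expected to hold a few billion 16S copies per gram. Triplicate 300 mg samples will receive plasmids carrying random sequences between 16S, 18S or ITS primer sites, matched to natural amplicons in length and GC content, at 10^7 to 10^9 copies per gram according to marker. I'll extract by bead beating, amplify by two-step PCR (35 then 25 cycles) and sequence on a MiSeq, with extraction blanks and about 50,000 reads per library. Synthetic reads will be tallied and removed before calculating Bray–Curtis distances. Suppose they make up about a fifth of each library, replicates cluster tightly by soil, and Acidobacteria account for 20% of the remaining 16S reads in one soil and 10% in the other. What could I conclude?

Following the DNA from the soil onwards, the first losses are cells that resist bead beating and DNA that sticks to minerals. The plasmids share the adsorption and purification losses but never need lysing, so they cannot report unbroken cells. To create your difference, though, extraction would have to favour Acidobacteria over other bacteria twice as strongly in one soil. That is unlikely with one protocol on two arable soils.

In the PCR, the spikes compete with natural templates for primers and polymerase. That lowers the natural read count, but it changes composition only if some taxa are suppressed more than others. Random inserts offer little homology for pairing or forming chimeras with particular taxa, their length and GC content are matched, and they take the same modest share in both soils. The many cycles can magnify ordinary primer bias, but that also acts similarly on both. Neither effect is likely to manufacture a twofold contrast.

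At sequencing, the synthetic reads are easily recognised and removed, leaving about 40,000 natural reads per library. Acidobacteria then contribute about 8,000 against 4,000, far beyond counting noise. A one-fifth spike share is also about what you would expect from 10^9 added copies against a few billion native ones, and at that biomass reagent contamination should be negligible.

You can conclude that the two sampled soils differ reproducibly in community composition, and that Acidobacteria make up about twice the share of 16S sequences in one as in the other. Removing the spikes before calculating Bray–Curtis distances is correct. Provided both soils received the same 16S dose, their similar spike fractions also imply similar total recoverable 16S per gram, and thus roughly twice as many acidobacterial copies in the first. Report these as gene copies, since copies per cell vary among taxa.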